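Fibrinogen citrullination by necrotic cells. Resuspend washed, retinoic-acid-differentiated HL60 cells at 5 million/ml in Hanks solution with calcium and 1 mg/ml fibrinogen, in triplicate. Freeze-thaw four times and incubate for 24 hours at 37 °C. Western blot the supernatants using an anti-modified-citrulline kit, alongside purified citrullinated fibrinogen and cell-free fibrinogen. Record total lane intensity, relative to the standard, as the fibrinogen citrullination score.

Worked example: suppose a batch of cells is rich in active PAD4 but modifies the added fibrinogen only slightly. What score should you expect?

Let's start with what lights up the lane. The kit detects chemically modified citrulline regardless of which protein carries it, so our score measures fibrinogen only if fibrinogen supplies most of the citrulline.

Could the cells bring their own fibrinogen? Washed HL60 cells should contribute a negligible amount beside 1 mg/ml, so we can dismiss that. Their other proteins are a much larger problem. At roughly 50–100 pg per cell, we have about 0.25–0.5 mg/ml of cellular protein. Freeze-thawing exposes it to active PAD4 and calcium for a day, and it includes good substrates such as histones, vimentin and PAD4 itself. Some will pellet with the debris, but plenty of protein will stay in the supernatant.

Now we compare the contributions. If a tenth as much cellular protein as fibrinogen carries ten times as much citrulline per milligram, it already doubles the score. With abundant PAD4 and barely modified fibrinogen, we could easily exceed that. Neither of our controls contains cells, so neither reveals this contribution.

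We should therefore expect a misleadingly substantial score, dominated by many bands of citrullinated cellular protein. It could rival the standard, although the exact ratio depends on the standard's loading and modification. To measure fibrinogen, we should run identically treated cells without it and use an antibody specific for citrullinated fibrinogen, or immunoprecipitate fibrinogen before using the kit. Simply boxing the fibrinogen bands is less secure, because vimentin and other cellular proteins migrate in the same region.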